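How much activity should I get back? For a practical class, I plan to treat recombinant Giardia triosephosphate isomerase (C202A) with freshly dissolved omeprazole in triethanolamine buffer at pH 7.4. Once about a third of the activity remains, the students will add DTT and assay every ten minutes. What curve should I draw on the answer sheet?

Draw a flat line at about a third. DTT prevents further inactivation of this enzyme by unacidified omeprazole, but the lost activity and free thiols don't return. The textbook picture of a disulfide that DTT cleaves comes from acid-activated drug, and your adduct is probably a different kind of bond.

Have the class follow a tube without DTT, plus drug-free enzyme with and without DTT. The inhibited tube without DTT will keep falling, which makes the flat line look like a rescue. Ask them to compare each reading with the one taken just before DTT went in, and to call it reversal only if it rises.

Some will then decide that cysteines can't be involved, so include a thiol count before and after 15 minutes with 5 mM DTT. They should spin out precipitate, desalt, and assay the soluble protein with 1 mM Ellman's reagent in 5% SDS. Expect the same shortfall against identically treated drug-free enzyme both times.

Give full marks for "inactivation stopped, cysteines still modified."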